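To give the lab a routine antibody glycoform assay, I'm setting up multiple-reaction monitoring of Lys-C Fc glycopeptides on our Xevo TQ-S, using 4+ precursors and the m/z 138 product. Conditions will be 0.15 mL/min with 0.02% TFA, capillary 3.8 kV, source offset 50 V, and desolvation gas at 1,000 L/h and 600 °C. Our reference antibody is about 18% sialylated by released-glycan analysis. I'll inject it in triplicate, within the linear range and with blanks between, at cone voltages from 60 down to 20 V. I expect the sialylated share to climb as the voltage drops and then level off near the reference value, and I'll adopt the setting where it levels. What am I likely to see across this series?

Your curve would appear if the cone were knocking off sialic acid at 60 V and sparing it lower down. Sialic acid is labile, so that's plausible, but does this range actually cross its fragmentation threshold? Lys-C typically leaves an Fc peptide of about thirty residues, making the glycopeptide roughly 5 kDa and the 4+ ions around m/z 1,200 to 1,450. Those ions have many bonds over which to spread energy, and basic residues to hold most of their protons. On the TQ-S, they also pass from the cone into the StepWave at relatively high pressure, where collisions cool them. I'd expect little cone-driven loss over most of your range, with any appearing near the top.

Meanwhile, the 50 V offset and 600 °C desolvation stay fixed, so any loss they cause would persist at 20 V. A level response could therefore mean either intact glycopeptides or constant damage.

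Would the height of the plateau separate those? Linearity and blanks take care of saturation and carryover, but you would still need equal response across glycoforms. You're sampling only the 4+ state, whose share can vary with the glycan, particularly with TFA present. And m/z 138 comes from HexNAc, with a yield that depends on structure and collision energy, while sialylated precursors also send signal into m/z 274 and 292. That competition inclines me toward a low reading, although charge-state effects could push the other way. Intact ions could thus miss 18%, and offsetting biases could hit it.

So I expect a nearly flat sialylated share from 60 to 20 V, probably displaced from 18% and more likely below it, with absolute signal changing more than the proportions. There may well be no bend to choose.

Run the series, but pick the cone voltage for strong, reproducible signal within the flat region. At that setting, lower the offset and desolvation temperature in turn to check for loss the sweep couldn't reveal. Then calibrate the glycoform responses against your released-glycan values before reporting percentages.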